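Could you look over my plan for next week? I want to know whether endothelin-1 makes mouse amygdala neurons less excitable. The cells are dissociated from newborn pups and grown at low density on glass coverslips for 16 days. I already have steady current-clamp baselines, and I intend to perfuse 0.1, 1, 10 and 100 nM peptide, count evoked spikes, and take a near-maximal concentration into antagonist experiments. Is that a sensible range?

Run the full range and choose your near-maximal concentration as planned. Nanomolar endothelin-1 causes trouble in acute slices, where it constricts surviving blood vessels, unsettles the recording and can eliminate spikes. That is why amygdala slice work stays near 200 pM. Your neurons were dissociated and grown on glass, so there are no vessels to contract, and that ceiling does not apply. Use a fresh coverslip for each application, include time-matched vehicle recordings, and monitor series resistance as usual. Then fit the change in spike count against log concentration.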